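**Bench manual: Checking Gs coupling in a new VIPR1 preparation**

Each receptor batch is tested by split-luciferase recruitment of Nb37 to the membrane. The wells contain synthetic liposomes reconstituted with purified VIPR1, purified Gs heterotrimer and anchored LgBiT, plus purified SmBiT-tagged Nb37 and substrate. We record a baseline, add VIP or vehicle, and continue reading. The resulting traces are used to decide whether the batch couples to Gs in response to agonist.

1. **Note which G proteins are present.** In cells, VIPR1 also activates Gq/11, which inflates Nb37 signals and calls for YM-254890 pretreatment. These liposomes contain only Gs, so no inhibitor is needed.
2. **Divide each trace by its average baseline.** This corrects for uneven loading.
3. **Subtract the mean normalized vehicle trace from the mean normalized VIP trace.** This removes drift unrelated to the agonist.
4. **Read the entire difference as Gs coupling.** No other G protein can contribute, so a reproducible increase shows that the batch couples.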